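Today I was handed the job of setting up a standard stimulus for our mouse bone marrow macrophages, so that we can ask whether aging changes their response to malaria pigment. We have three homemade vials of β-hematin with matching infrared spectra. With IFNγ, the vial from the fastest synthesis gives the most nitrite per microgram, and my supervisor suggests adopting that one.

That vial may simply contain clumped nanocrystals, which infrared would miss. In a mouse line, they roughly triple IFNγ-induced nitric oxide, while parasite-sized crystals double it. Our primary cells may differ. I will choose by scanning electron microscopy, accepting uniform 0.8–1.0 µm crystals, and otherwise resynthesize with slow, stirred acidification and 70°C annealing. Still, I cannot say the potent vial exaggerates natural pigment, which on limited evidence can surpass unsized synthetic material. I will test my chosen vial against natural pigment at equal heme doses in both age groups.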